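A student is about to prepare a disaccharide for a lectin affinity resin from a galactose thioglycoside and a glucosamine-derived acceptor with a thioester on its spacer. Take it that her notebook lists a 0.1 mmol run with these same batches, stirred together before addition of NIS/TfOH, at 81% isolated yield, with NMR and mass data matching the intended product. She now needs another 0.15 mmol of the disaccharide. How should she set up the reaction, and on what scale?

Most chemists would mix the two sugars and add NIS/TfOH as before, and that is correct here.

An isolated yield is the fraction of limiting sugar that ends up as purified product after every competing process has taken its share. With certain partners that fraction is small. A carbamate-protected disaccharide thioglycoside premixed with an N-acetylglucosamine acceptor bearing a thioester linker gives little product, and the answer there is to activate the donor with p-toluenesulfenyl chloride/AgOTf before adding the acceptor.

Her notebook, however, already measures the fraction for her own donor, acceptor, promoter and order of addition. Any side reaction, whatever its nature, is counted in that figure, and the spectra confirm the right compound. This pair couples well when premixed.

The scale then follows by division. The limiting sugar required is the target divided by the fractional yield, or 0.15/0.81, which is about 0.19 mmol. She should round up to 0.2 mmol, double all the quantities in her notebook, keep the temperature the same, and run the premixed coupling.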